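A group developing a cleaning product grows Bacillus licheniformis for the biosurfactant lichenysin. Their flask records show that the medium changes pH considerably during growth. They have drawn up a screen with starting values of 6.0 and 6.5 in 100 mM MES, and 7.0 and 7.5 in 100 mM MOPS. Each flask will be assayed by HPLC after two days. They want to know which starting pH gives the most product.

A titer is accumulated synthesis minus loss: P(t) = ∫(qX − L) dt, where X is biomass concentration, q is specific productivity and L is the loss rate. The screen assumes that buffer identity leaves q unchanged. Yet in B. subtilis, 100 mM MES can cut lipopeptide titers severalfold. If buffer and pH change together, their effects on q cannot be separated. Blending merely exposes every flask to MES.

It follows that one buffer should serve throughout. Use 100 mM MOPS, adjust each medium at growth temperature, and include an unbuffered control.

The price is drift. Capacity equals 2.303 × C × f × (1 − f), with C the buffer concentration and f = 1/(1 + 10^(7.2 − pH)). That leaves only 13 mM per unit at pH 6.0, so record actual pH.

Because q and L vary over time, rankings can also reverse. Measure product and biomass every 12 hours for at least 72 hours.

Evidence for suppression is narrow and may not extend to lichenysin. Compare both buffers at one starting pH before admitting MES.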